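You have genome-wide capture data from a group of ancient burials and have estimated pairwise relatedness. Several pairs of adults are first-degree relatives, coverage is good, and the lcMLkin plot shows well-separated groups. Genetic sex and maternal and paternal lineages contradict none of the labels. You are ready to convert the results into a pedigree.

Pairs are usually classified by k0, with zero meaning parent–offspring and about 0.25 meaning siblings, but an inflated estimate can put a parent and child in the wrong group. Exceeding 500,000 SNPs does not prevent this, and no general error rate is established. Run these checks even when nothing looks wrong.

1. Where both samples exceed about 500,000 SNPs on the 1240k panel, impute them individually with GLIMPSE and run ancIBD. Graph segment number against summed length, counting segments above 12 cM. Parent–offspring sharing is almost complete, while sibling sharing is more fragmented and totals around three quarters.

2. Divide pseudo-haploid mismatches by overlapping SNPs in 1 Mb windows. For rate p and n SNPs, enlarge the windows until sqrt(p(1−p)/n) is well under a quarter of the unrelated rate, b. Only siblings should show sustained stretches at b and 0.5b as well as 0.75b. Use secure pairs of similar coverage for comparison.

3. Assign generations when both results match, even against k0. If they differ or are too noisy, report only first-degree relatedness.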